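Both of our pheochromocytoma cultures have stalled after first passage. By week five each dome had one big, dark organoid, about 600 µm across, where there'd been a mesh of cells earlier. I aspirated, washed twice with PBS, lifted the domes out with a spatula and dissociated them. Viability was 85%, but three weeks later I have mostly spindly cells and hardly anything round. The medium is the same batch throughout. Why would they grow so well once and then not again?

I suspect you passaged a contracted mesh and left the organoids behind. In pheochromocytoma cultures, mesenchymal-looking cells can pull together into one dark ball inside the dome, while organoids form outside it. Aspirating, washing and lifting only the domes would lose those, and 85% viability doesn't tell you which cells you kept.

This may not hold for every tumour, so check the original wells or photographs for round structures beyond the dome. Scan your current wells wall to wall too.

Tumour cells may also have barely divided, been outgrown by stroma, or died in the dense core or during dissociation. Some spindly cells could be chromaffin cells, which can extend processes.

Stain a well for synaptophysin or chromogranin A, with SOX10 for sustentacular cells, smooth muscle actin for fibroblasts, and Ki-67. Compare with the original tumour, though the ball and organoids can share markers. Metanephrines can fall even while organoids grow.

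If chromaffin cells remain, give some wells a few more weeks. In others, let the stroma attach to plastic for an hour or two, then replate the floating fraction densely with 10 µM Y-27632. Omit any serum, and try reducing FGF2 in some wells. If none remain, return to frozen or fresh tissue.

Next time, feed gently from a clear spot and allow five to nine weeks. Collect the medium and rinse organoids off the floor before dissolving the dome, then check the emptied well. Passage them as small clusters and culture the ball separately, since its role is unknown. If they still won't expand, run your experiments without passaging.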